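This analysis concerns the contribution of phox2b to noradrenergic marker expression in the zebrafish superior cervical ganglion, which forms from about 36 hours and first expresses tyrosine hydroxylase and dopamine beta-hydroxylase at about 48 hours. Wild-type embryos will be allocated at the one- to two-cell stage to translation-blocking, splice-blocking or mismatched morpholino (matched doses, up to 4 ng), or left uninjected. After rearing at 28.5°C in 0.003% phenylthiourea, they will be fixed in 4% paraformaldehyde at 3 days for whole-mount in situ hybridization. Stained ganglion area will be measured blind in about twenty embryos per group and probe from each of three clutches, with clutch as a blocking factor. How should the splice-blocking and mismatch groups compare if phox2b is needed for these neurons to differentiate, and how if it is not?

The splice-blocking group will be compared with the mismatch group within each clutch, since both receive the same injection, dose and rearing. Uninjected siblings will show whether injection itself has any effect.

Injected embryos can develop slowly, and a younger ganglion would stain less. However, fixation comes about a day after both markers first appear, whereas the lag in otherwise healthy embryos at these doses is usually a few hours at most. A lag of that size could trim the stained area slightly, but embryos would need to be most of a day behind to lose staining, which would be obvious from their overall appearance. Any delay due to injection is also shared by the mismatch group. Slow development is therefore an unlikely explanation for a large difference, especially if the translation-blocking morpholino reproduces it.

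If phox2b is needed for differentiation, effective knockdown should give a markedly smaller stained area than in mismatch embryos for both tyrosine hydroxylase and dopamine beta-hydroxylase. The reduction should appear in all three clutches, with some embryos lacking signal and others retaining a small patch because knockdown is incomplete. The translation-blocking group should look similar. If phox2b is not needed, the splice-blocking and mismatch groups should both show clearly stained ganglia of about the same area, close to that of uninjected siblings.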